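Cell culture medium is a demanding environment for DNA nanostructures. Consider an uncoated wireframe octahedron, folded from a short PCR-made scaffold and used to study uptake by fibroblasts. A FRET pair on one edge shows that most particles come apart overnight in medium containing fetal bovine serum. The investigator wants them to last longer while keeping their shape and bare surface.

The scaffold can be protected by making it with α-thio-dNTPs, which introduce nuclease-resistant phosphorothioate linkages. The best share is modest, about 15–20%. PCR yield is a misleading guide, because the polymerase still works at levels that spoil assembly. Folding is impaired at 35% and poor at 50%, and misfolded particles degrade readily. Additional staples bring no visible improvement.

Begin with 160 µM normal and 40 µM α-thio nucleotide for each of the four bases in asymmetric PCR. Purify the scaffold, anneal as usual, and compare it with an unmodified control by gel and microscopy. Reduce the share if more unfolded scaffold appears.

Next, incubate donor-only and donor–acceptor particles in the medium. From their donor intensities, calculate E = 1 − I_DA/I_D. Finish with DNase, and estimate the intact fraction as (E − E_digested)/(E_initial − E_digested).

In diluted mouse serum, expect survival at ten hours to roughly double. The evidence is narrow and bovine serum may differ, so compare 0, 10, 15, 20 and 35% in one lot, choosing by folding and survival.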